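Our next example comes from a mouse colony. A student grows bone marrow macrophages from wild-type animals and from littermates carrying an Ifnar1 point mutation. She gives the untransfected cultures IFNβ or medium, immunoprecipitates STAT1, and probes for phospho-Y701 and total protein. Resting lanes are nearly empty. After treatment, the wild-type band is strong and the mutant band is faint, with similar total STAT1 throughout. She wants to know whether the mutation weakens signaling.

Before you interpret a STAT1 pull-down, ask where the protein came from. When cells make a large excess from a transiently introduced plasmid, some of it can be phosphorylated on Y701 even without the type I interferon receptor. That happens in some systems and not in others. Where it does, it shrinks the apparent response and can hide a defect, so such experiments need a pilot with unstimulated and receptor-null cells.

Now look at her cultures. They were never transfected, and the antibody collected the STAT1 that the macrophages made from their own gene. Immunoprecipitation does not create the artifact. She has no expression level to tune, and she can read this blot in the ordinary way.

She should measure the bands at an unsaturated exposure, normalize each phospho signal to its total STAT1, and compare the rise after treatment between genotypes, using cultures from several mice. A consistently smaller rise in the mutant means just what it appears to mean: the mutation impairs signaling from IFNβ to STAT1.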